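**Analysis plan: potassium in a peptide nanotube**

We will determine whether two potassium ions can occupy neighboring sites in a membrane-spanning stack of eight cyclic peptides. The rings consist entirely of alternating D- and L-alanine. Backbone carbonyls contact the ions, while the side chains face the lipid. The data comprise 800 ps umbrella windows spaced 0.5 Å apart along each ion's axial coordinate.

We will build a single map from the ion coordinates. Separate maps with restrained rotamers become necessary when a slowly flipping side chain alters an ion-binding backbone, because short windows can then conceal a stable state. Alanine carries only a methyl group, whose three staggered orientations are equivalent, so this tube has no distinct rotamers to separate.

We will therefore discard equilibration, confirm histogram overlap and combine all windows by two-dimensional WHAM. Time blocks will provide uncertainties and a drift check. We will call the pair locally stable if its basin's depth clearly exceeds that uncertainty.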